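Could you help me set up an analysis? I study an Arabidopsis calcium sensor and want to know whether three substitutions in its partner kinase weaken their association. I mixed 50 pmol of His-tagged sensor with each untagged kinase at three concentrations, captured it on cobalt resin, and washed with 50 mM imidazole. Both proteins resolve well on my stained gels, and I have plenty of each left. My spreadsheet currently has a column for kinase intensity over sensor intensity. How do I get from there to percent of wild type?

Set that column aside for now. Stringent imidazole washes remove some tagged protein, and a bound partner can sometimes help it stay on the resin. If wild-type kinase does this, its lanes get bigger denominators, which makes weak variants look healthier.

1. Repeat with 50 pmol of sensor, using identical resin volumes, washes and loaded fractions. Add a sensor-only tube, plus sensor-free tubes for every kinase at every concentration.
2. Convert bands to pmol against standards of each protein on the same gel.
3. Subtract the kinase recovered without sensor from that recovered with it.
4. At each concentration, report 100 × corrected variant / corrected wild type.
5. Graph sensor recovery separately, including the sensor-only tube.

Nobody knows how common partner-dependent retention is, so let independent replicates decide. If sensor recovery follows kinase dose or identity, keep it out of the denominator. If it merely scatters around the sensor-only value, dividing by it is reasonable.

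Treat the percentages as semiquantitative, and confirm any defects by capturing biotinylated kinase instead.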